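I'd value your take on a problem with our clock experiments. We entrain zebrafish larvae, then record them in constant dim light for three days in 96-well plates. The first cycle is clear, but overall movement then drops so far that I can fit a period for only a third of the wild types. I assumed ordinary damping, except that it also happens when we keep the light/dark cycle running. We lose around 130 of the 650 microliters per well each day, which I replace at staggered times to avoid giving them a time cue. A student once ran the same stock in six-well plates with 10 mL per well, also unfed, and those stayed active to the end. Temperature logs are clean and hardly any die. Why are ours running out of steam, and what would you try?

My best bet is that conditions in the small wells are deteriorating, chiefly through evaporation. You lose 20% daily, so salinity rises 25% and drops abruptly with each water top-up, and if you top up with medium, salts climb roughly 60% over three days. Waste accumulation comes next, since topping up removes nothing, followed by confinement itself. The light/dark result argues against clock damping, and the unfed six-well fish make starvation unlikely, provided they were the same age.

I'd seal the plate with optical qPCR film and drop top-ups entirely, which also removes a disturbance and possible time cue. Despite the apparent oxygen risk, larvae tolerate this in wells your size from 4 to 7 dpf. Fill to the rim, dry the rims, press the film around every well, and set tracking thresholds with it on. Load spares and exclude wells with leaks or bubbles, which disrupt tracking. Aim for under 5% loss daily by plate weight.

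Activity should last longer, though salinity isn't proven to be the reason. To separate the causes, split one clutch under light/dark among your current setup, sealed wells, humidified open wells with half the medium exchanged daily, and six-well plates. Rescue by sealing points to evaporation or the top-ups, while needing exchanges points to waste. If only the six-well fish stay active, space or volume is limiting. Compare the conductivity and ammonia of pooled medium at the end.

The fallback is 24-well plates with 2 to 3 mL per well, which could give you nearly as many usable periods as you get now. Finish by about 7 dpf, while yolk remains, and detrend before fitting, since a falling baseline can hide a good rhythm.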